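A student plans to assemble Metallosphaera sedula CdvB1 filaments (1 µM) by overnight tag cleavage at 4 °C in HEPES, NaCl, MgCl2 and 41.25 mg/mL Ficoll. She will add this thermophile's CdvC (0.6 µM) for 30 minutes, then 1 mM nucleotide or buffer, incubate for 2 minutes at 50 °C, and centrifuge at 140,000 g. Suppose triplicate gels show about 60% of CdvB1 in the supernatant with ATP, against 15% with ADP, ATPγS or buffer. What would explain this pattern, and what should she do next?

Let's draw the four tubes and ask what could move CdvB1 out of the pellet in only one of them. The jump from 4 °C to 50 °C comes to mind first, since filaments assembled in the cold might fall apart on warming. But every tube gets the same heating, and the buffer tube leaves only 15% soluble. That caps the combined contribution of heat, unassembled protein and pellet carryover, whereas we need to explain another 45 percentage points. Metallosphaera also grows at around 70–75 °C, so two minutes at 50 °C is mild for its proteins.

Could ATP act directly, by binding magnesium or solubilizing protein? At 1 mM it is below the concentrations at which it usually acts as a general solubilizer. ATPγS also has similar charge and binds magnesium, yet releases nothing extra, so we can put that aside as unlikely.

Now we add CdvC, a Vps4-type AAA+ ATPase that pulls ESCRT-III subunits from their polymers. ADP and the poorly hydrolysed ATPγS can occupy its sites but cannot sustain that cycle. The extra release is 0.45 µM CdvB1, and 0.6 µM CdvC gives at most 0.1 µM hexamer. We therefore need only about two subunits per hexamer per minute, which is reasonable even below the enzyme's optimum temperature.

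We should read this as CdvC disassembling CdvB1 filaments through ATP hydrolysis, releasing about half of the initially pelletable material. Next she should run a time course and CdvC titration to measure the rate, including ATP without CdvC and a hydrolysis-defective Walker B mutant to tie release directly to the motor. Because the supernatant can contain both free subunits and short fragments, negative-stain electron microscopy and size-exclusion chromatography would then show what CdvC produces.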